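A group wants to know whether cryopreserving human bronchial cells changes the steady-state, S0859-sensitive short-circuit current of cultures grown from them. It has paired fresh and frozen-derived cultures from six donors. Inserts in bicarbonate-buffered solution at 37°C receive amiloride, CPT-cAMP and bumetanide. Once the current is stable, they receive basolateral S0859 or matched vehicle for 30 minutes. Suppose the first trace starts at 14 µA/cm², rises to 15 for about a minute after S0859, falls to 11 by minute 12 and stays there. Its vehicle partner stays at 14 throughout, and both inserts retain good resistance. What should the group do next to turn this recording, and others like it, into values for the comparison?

By the time S0859 is added, amiloride has suppressed sodium absorption, cAMP has activated secretion and bumetanide has blocked the main route for chloride loading. The remaining 14 µA/cm² plausibly includes bicarbonate secretion along with other currents. Since it is stable, it makes a usable baseline.

The first thing that follows is the brief rise to 15. That could be an addition disturbance or a short cellular response to the drug. Either way, it is over long before the plateau, and the question concerns steady state. Measuring from that peak would inflate the response to 4, while averaging the whole half hour would mix the speed of inhibition with its size.

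The current then settles at 11 and holds for eighteen minutes. Rundown or a solvent effect should also appear in the vehicle partner, which stays flat. A failing barrier is unlikely with resistance preserved. S0859 can affect transporters besides sodium bicarbonate cotransporters, but that would matter for naming the mechanism, and the group is only comparing drug-sensitive current.

So this insert falls by 3, its vehicle partner falls by zero, and the corrected value is 3 µA/cm². As such values move into the analysis, they need to stay attached to their donors, because additional inserts improve each donor's estimate without adding independent people.

The group should go ahead and subtract the mean current at minutes 25 to 30 from the mean over the last few stable minutes before addition, then subtract the same change in the vehicle partner. Use identical windows throughout, checking that each trace is flat within them. Average replicate inserts within each donor and condition, and report the mean of the six frozen-minus-fresh differences with its confidence interval. I am confident in that calculation, though six donors may leave a small effect of freezing unresolved.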